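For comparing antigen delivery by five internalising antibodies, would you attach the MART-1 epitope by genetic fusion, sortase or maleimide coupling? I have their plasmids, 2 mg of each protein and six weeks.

I'd use sortase. It gives all five antibodies the same attachment site and up to two epitopes each, so differences should reflect delivery. It also avoids expressing the hydrophobic MART-1 epitope on each antibody.

1. In weeks 1–3, add a sortase tag to each heavy chain C terminus, include a nonbinding control, and express at 30–100 mL scale. Order a peptide with an N-terminal glycine acceptor and the anchor-improved epitope in soluble, processable flanks. Don't end it at the epitope, or even intact conjugate may load surface HLA without uptake. Try 13–16 downstream residues, since very short tails may be poorly processed, though MART-1's best length is uncertain.
2. In week 4, react roughly 10–20 µM antibody with a 20-fold peptide excess and sortase in calcium-containing Tris buffer. Pilot one first, purify by protein A and size exclusion, and confirm loading by mass spectrometry.
3. In weeks 5–6, titrate from about 0.01 to 100 nM on HLA-A2-positive targets with MART-1-specific T cells. Include HLA-A2-positive cells lacking the receptor to check for surface loading.

Free peptide loads HLA directly and can swamp the comparison, so carry a reaction without enzyme through purification and test it too.

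Genetic fusion is better if sortase isn't already accessible, since it needs the same cloning and no peptide removal, although yields and clipping can vary. Maleimide is the fallback if expression slips. It takes days with your existing protein, but gives mixtures whose loading you must measure and match. Meanwhile, use a little of those stocks to measure binding and internalisation, which will help explain the ranking.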